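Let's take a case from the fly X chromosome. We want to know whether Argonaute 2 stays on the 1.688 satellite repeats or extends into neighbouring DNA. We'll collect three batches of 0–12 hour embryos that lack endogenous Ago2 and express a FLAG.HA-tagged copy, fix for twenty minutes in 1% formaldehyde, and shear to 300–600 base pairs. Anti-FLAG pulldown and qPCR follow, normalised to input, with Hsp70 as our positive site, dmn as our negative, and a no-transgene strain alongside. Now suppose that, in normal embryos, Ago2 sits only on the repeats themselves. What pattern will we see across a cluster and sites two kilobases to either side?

I first need to compare the assay's reach with the spacing of the sites. A 300–600 base pair fragment crosslinked to Ago2 at the edge of a cluster carries at most about 600 base pairs of neighbouring DNA. To report a site two kilobases beyond that edge, it would have to be three to seven times the intended length. Twenty minutes of fixation can leave some poorly sheared chromatin, but if roughly a few percent of fragments are that long, they give only a slight shoulder. A convincing plateau would require much of the material to exceed two kilobases, which a sizing gel would show.

Next I wonder about copy number. Repeat primers might amplify tens of templates per genome against one for a unique flank, bringing the signal up roughly three to six cycles earlier. The input has the same excess, though, so percent input cancels it. Related repeats elsewhere could contribute, making the value an average over the copies amplified, but they cannot raise a unique flanking amplicon.

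Could the tagged protein saturate its normal sites and spill outward? It replaces endogenous Ago2, and nothing here suggests a large excess. Surplus protein would more likely raise general background, including at dmn, than coat these flanks selectively.

So I expect enrichment over the repeats, falling away within roughly 500 base pairs of the cluster edges, with both two-kilobase sites at or near the dmn level. Hsp70 should be enriched, and the no-transgene strain should be low throughout.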